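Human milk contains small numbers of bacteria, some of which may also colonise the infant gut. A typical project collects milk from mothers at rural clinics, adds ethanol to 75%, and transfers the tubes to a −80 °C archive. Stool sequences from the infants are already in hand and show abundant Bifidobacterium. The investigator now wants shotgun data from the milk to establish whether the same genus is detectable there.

The customary preparation extracts all the DNA, but this yields mostly maternal reads and can miss sparse bacteria altogether. A better starting point is to open the human cells selectively and destroy their DNA. Although ethanol damages membranes, preserved bacteria can keep enough DNA through this treatment to become enriched.

Sediment 4 mL of preserved milk at 16,000 × g and remove the supernatant carefully. Suspend the pellet in 200 µL of PBS and apply HostZERO. Only after depletion should the bacteria be broken, by 3 minutes of bead beating at 50 Hz in a precooled mill. Kraken2 assignments are then checked with BLAST.

Evidence for this use is slight and may not extend to Bifidobacterium. Validate it on treated and untreated splits, with unspiked milk and milk spiked before preservation, requiring a higher target share that is well clear of background. Kit blanks are essential, as apparent gains in Pseudomonadaceae or Corynebacteriaceae may come from reagents. Reserve an untreated portion if Staphylococcaceae, rare families or resistance genes matter, because depletion can reduce them.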